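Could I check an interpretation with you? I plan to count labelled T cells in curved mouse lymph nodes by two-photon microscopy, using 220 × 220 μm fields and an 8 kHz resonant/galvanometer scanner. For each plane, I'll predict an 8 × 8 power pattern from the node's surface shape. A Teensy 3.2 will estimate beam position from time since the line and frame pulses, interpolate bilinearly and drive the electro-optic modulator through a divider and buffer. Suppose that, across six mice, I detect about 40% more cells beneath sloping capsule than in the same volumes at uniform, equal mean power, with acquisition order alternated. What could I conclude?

My first question is whether the Teensy keeps up. Each sweep lasts about 62 μs, so updates every few microseconds, a rough estimate for efficient code, give a dozen or more steps across a smooth eight-point pattern. Lag or an uncorrected sinusoidal sweep would blur or shift that pattern, but it would take errors spanning much of the field to defeat a broad gradient. Such errors would also tend to reduce your gain.

Equal mean power doesn't quite cancel between conditions, because two-photon excitation follows power squared. However, a pattern with a 30% coefficient of variation adds only 9% to mean squared power. That is unlikely to yield 40% more cells unless many sit just below threshold. Much stronger modulation would matter more, so calculate this for your patterns. Alternating the order handles bleaching reasonably, and matched volumes hold anatomy constant.

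You could conclude that shape-based patterning detects about 40% more labelled T cells beneath sloping capsule than uniform illumination at the same mean power, most likely by directing light to where attenuation is greatest. This is improved detection, and it doesn't establish that every cell is counted or that the pattern is optimal.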